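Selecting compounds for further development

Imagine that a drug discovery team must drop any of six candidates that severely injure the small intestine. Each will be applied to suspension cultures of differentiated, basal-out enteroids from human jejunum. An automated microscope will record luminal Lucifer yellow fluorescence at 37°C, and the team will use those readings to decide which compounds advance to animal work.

The customary rule rejects compounds that leave lumens fluorescent, but these enteroids accumulate the dye when undamaged, so harmless candidates could be discarded.

Since laboratories obtain differing results, validate the readout locally. Load vehicle controls, wash three times in dye-free, calcium-containing medium, and monitor bright lumens with and without 2 mM EDTA for 30 minutes. If dye remains until EDTA releases it, screen by retention after washing. Passing does not rule out mild injury, but the candidates to drop are those that make loaded lumens empty while controls stay bright.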